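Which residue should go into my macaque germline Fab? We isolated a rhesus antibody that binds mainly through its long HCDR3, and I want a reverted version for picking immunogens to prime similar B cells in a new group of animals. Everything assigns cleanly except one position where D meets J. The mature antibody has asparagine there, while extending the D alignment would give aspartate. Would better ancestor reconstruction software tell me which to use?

Every macaque builds its own junctions by trimming gene ends and adding nucleotides, so the commonest residue at that position may be neither of your candidates. Better software would only sharpen your picture of one recombination in one animal. Your Fab has to represent cells in the next animals, and keeping asparagine could make poor immunogens look adequate.

Get deep heavy-chain repertoires from several unexposed macaques. Write an amino acid pattern from the reverted D motif through the J-encoded end of HCDR3, with the spacing fixed, the end anchored and your position free. Accept germline or mature residues at mutated D positions, and leave the V-D junction open. Search your own loop length first, widening if hits are scarce.

Count each clonotype once per animal, then divide each amino acid's count by all matches. Use the top residue even if binding suffers. Check that it recurs across animals and still leads when any one is dropped, and call sparse or close counts uncertain.

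The supporting evidence is narrow, and better priming is unproven, so test your hits against varied natural macaque junctions too.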